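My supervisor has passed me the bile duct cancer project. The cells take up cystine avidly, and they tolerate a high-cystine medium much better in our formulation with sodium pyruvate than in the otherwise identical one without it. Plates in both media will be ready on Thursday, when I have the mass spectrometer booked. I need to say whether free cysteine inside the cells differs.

I would normally reach for N-ethylmaleimide, but it would strip cysteine from its reversible complex with pyruvate, and I would be measuring the sum. I need something recorded while the cells were alive. Cysteine reacts irreversibly with triose phosphates to give 1DC and 3GC, so I will extract with plain 80% methanol and compare their ratios to labelled standards, corrected for cell volume. That gives me fold changes only. I must measure triose phosphates too, in case pyruvate moves them. Since validation is thin, I will include a 50–800 µM cystine series to check the response.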